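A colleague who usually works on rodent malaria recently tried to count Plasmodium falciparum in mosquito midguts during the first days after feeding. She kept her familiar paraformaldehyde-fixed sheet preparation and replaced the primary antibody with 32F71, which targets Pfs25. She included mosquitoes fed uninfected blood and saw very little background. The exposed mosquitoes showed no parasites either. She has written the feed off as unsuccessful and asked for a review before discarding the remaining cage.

A fluorescent parasite appears only when it is present and its epitope has survived preparation. Her blank sheets could reflect either requirement failing, and 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes. Her controls address only false positives, so her conclusion is unsupported.

She should keep the cage and count oocysts conventionally on day 10. A heavy infection would show that the early stain missed it. She should also divide known infected bloodmeal material between her fixation and no fixation, with uninfected controls for both. This checks the suspected cause directly, which matters because the evidence is limited and other Pfs25 clones may behave differently.

Next time, the stage should decide the preparation. Bloodmeal forms can be stained in air-dried homogenate after two minutes in ice-cold acetone, although their positions are lost. Invading ookinetes need complete 2 µm Giemsa-stained section series at 28–32 hours. Early oocysts can be labelled on whole, unfixed guts at 56–62 hours, without detergent. If she wants to retain flat sheets, she must first validate a replacement stain on infected tissue.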